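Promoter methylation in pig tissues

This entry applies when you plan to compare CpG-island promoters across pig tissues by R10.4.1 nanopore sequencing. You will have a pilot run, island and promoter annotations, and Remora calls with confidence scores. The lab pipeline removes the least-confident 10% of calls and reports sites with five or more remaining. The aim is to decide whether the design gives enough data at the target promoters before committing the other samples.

1. Count, in each genomic context, the pilot sites that have at least five calls before filtering and fewer after. Use one genome-wide threshold, record total and passing calls per site, and treat strands as the final analysis will. Mean coverage cannot replace this count. In human and mouse, filtering strips calls disproportionately from islands, promoters and GC-rich regions while the mean stays ample. The pilot will show how far pig follows that pattern.

2. List separately the sites that were below five to begin with. They lack data regardless of the filter, and including them would exaggerate what keeping every call could restore.

3. Flag surviving sites whose discarded fraction exceeds the genome-wide fraction. Reaching the minimum does not ensure a reliable result. In human CpG-rich promoters, precision in calling flagged sites methylated is roughly 7 to 10 percentage points lower than for such promoters overall. In CpG-poor promoters, flagged sites that are fully methylated or unmethylated are still classified accurately.

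4. Calculate power from passing calls in the target promoters, because those are the only observations the tissue comparison will receive.

5. Establish whether the project must separate 5mC from 5hmC. Rockfish, the caller that keeps every call, cannot do so. It is also expensive to run, and does not consistently improve genome-wide correlation with bisulfite. Its benefits in human data are more recovered unmethylated sites and better accuracy at flagged CpG-rich promoter sites.

6. Choose the pipeline. If few targets are lost or flagged, proceed and report the loss. If many are and you must keep Remora, try more sequencing where raw depth is near five, though rescue is not assured, and validate any looser filter against bisulfite data before using it. Otherwise, when many are affected, use Rockfish and recount the pilot's usable targets to measure the gain in pig.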